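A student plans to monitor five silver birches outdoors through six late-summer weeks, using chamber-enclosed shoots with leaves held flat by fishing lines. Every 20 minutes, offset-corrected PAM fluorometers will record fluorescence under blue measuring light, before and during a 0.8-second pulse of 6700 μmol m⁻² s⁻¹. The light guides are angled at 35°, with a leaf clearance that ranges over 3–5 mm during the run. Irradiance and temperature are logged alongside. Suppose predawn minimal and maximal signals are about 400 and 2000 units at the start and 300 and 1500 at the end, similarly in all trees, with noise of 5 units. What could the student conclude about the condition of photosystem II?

I'll start with the maximum quantum yield, Fv/Fm. At the beginning it is (2000 − 400)/2000 = 0.80, and at the end it is (1500 − 300)/1500 = 0.80. Noise of 5 units contributes only about 0.003 to each value.

Both signals have fallen by a quarter, though, so I ask what else differs between the early and late readings. Clearance is the obvious candidate, since movement within 3–5 mm could readily change the collected signal that much. Would that really cancel? The minimal and maximal signals come from the same patch within about a second, so geometry multiplies both by the same factor. An additive background would not cancel, but the offset has been corrected.

Distance also weakens the pulse, which matters if it stops saturating. Yet even half of 6700 μmol m⁻² s⁻¹ should close essentially all reaction centres in a dark-adapted birch leaf, so I expect little error before dawn.

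Could the decline instead reflect sustained quenching or damage? Added heat dissipation sufficient to lower the maximum to 1500 would, in a simple model, lower the minimum only to about 375, giving a yield of 0.75. That is far from the observed 300. Photoinhibition would likewise lower the ratio. A proportional fall fits an optical change much better, although I can't tell whether the leaves all settled similarly in their holders or lost some chlorophyll as autumn approached.

I think the student can conclude that the maximum photochemical efficiency of photosystem II in the measured leaves was about 0.80, a healthy value, at both the start and the end, with no sign of increased sustained photoinhibition. The intervening predawn readings will show whether it dipped in between. The 25% signal loss does not undermine those yields, and by itself it demonstrates neither damage nor a change in the amount of photosystem II.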